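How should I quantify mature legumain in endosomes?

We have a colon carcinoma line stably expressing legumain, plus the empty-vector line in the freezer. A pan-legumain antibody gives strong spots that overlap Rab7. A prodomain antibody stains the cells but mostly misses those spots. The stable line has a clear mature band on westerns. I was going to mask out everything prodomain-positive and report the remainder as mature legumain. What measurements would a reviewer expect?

Thaw the empty-vector line, because the most useful measurement is whether your "mature" spots turn up in cells without detectable mature legumain.

Your western establishes that cleavage happens somewhere in the culture. It says nothing about whether the prodomain antibody can reach its target inside a fixed endosome. If a fold or bound protein covers that site, your remainder includes prolegumain, and it might consist of nothing else.

Here is the order I would work in.

1. Blot the empty-vector cells under reducing conditions. You need visible prolegumain and no cleaved band. If they fail, try another line. Adding an inhibitor does not guarantee that cleavage stops.
2. Put both lines through the same staining session and microscope settings, with both antibodies and Rab7.
3. On summed z-projections, draw each cell's cytoplasm without its nucleus. For each antibody, report 100 × SD / mean pixel intensity as a measure of spottiness.
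4. On the full 3D stacks, get Pearson's correlation between each antibody and Rab7. For both measures, use means from at least three independent cultures.
5. Look at the pan-versus-prodomain gap in each line. A gap that survives in the precursor-only line means the mismatch cannot identify mature legumain. A gap seen only with cleavage favors your reading.
6. Back up that reading with a western of isolated endosomes or a validated cleavage-site antibody.

With a missing or mismatching control, say "legumain lacking an accessible prodomain epitope," and explain that this covers mature protein, masked precursor, or both.

The masking explanation rests on indirect evidence from another protein in one cell background. Your control could also contain cleavage below the blot's sensitivity. Stain a knockout to exclude off-target spots, and if your construct is not human, check that both antibodies recognize both species.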